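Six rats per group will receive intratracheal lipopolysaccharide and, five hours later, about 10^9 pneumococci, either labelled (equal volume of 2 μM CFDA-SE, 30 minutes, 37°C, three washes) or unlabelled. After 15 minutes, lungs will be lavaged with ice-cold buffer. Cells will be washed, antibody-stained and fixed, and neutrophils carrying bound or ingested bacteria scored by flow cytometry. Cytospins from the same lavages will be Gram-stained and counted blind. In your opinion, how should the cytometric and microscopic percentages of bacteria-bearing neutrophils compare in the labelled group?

I start with what each method counts. Cytometry scores neutrophils with bacterial fluorescence, and microscopy scores neutrophils with visible cocci. Both include bound and ingested organisms, so surface attachment shouldn't separate them.

Could dye escape and stain neutrophils that carry nothing? CFDA-SE enters bacteria, is cleaved by esterases and couples covalently to their proteins. It starts at only 1 μM after mixing, and its reactive ester largely reacts or hydrolyses during labelling and handling. Three washes should cut free dye by roughly a thousandfold or more, before further dilution in the lung. What leaks later is mostly charged fluorescein or labelled protein, which enters cells poorly. To matter, it would have to give an empty neutrophil about as much signal as a labelled bacterium does, within 15 minutes and despite subsequent washing. I think that is unlikely.

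I also consider whether either method misses lightly loaded cells. Fluorescein dims in acid, and digested pneumococci lose their Gram reaction. But 15 minutes allows little digestion, early neutrophil phagosomes aren't strongly acidic, and cold lavage largely halts processing. With about 10^9 bacteria against roughly 10^7 neutrophils, many positive cells should also carry several diplococci, making them easy to detect either way. Free bacteria landing on cells during the cytospin could add a few microscopic positives, but washing should keep that small.

I therefore expect the two percentages to agree closely in the labelled group, probably within about five to ten percentage points, with no substantial excess by cytometry. The unlabelled group should give a similar microscopic percentage but only background fluorescence, providing the cytometric gate.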